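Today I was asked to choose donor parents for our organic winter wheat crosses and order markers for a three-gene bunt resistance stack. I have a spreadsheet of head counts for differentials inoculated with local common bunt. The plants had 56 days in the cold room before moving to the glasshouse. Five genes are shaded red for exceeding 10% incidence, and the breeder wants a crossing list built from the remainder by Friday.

My donor list depends on whether those red genes really fail on farms. Extended constant cold plus glasshouse growth can inflate bunt for some genes, so borrowing the field's 10% limit could cost me good parents.

I will keep all five donors provisionally and pair them with genes that held. Meanwhile, I will request two autumn-sown, replicated field seasons using the same spores, dropping only genes that repeatedly exceed 10% there. Little is known about which genes are sensitive, so I need that comparison. Any that fail solely indoors stay eligible for the stack, with a flag.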